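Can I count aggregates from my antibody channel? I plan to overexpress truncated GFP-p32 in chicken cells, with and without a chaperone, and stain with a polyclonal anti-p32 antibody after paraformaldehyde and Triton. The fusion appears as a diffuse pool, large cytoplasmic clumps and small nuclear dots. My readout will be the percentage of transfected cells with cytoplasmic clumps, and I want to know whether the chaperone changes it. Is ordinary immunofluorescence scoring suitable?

An antibody's ability to detect a protein can differ from one part of a cell to another, so what matters is whether it works in the structure you are scoring. With this kind of fusion, a polyclonal anti-p32 antibody stains the cytoplasm, the cytoplasmic clumps and the nucleoplasm, but misses nuclear puncta that are visible by GFP. The reason is unknown. Anyone wanting to call p32 absent from nuclear puncta would first have to test their antibody and protocol on puncta marked by the fluorescent fusion.

Your readout is cytoplasmic clumps, which are among the pools that do stain. The nuclear dots never enter your count, so whatever causes the failure there has no bearing on it.

Identify transfected cells by GFP, use a secondary that you can distinguish from it, and keep imaging settings and clump criteria the same in both conditions. Divide the number of transfected cells with stained clumps by the total number of transfected cells, and multiply by 100. Go ahead and compare those percentages as usual.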